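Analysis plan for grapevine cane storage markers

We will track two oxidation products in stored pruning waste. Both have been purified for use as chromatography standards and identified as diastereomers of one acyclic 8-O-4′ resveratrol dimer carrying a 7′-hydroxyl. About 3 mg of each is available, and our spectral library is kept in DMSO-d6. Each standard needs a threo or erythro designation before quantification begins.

The primary criterion will be the C-7′ and C-8′ chemical shifts. We will not apply the neolignan coupling rule, because in DMSO-d6 both diastereomers give slightly more than 6 Hz, making erythro easy to mistake for threo. ROE correlations do not discriminate between them and will carry no weight.

Carbon spectra will be collected under identical conditions, with enough resolution to distinguish a few tenths of a ppm. HSQC and HMBC will locate C-7′, expected near 76 ppm, and C-8′, expected near 83–84 ppm. The standard with both signals downfield, typically by 0.5–1 ppm, will be provisionally designated threo.

Because this margin is narrow, both standards will also be measured in acetone-d6. The H-8′ doublet should show about 7 Hz for the proposed threo standard and roughly 1 Hz less for its partner. Conflicting criteria, or loss of either sample, will leave the designation tentative.

Literature comparisons will be restricted to matching solvents, since solvent effects can exceed the isomer difference. We will report relative configuration only, noting that the approach rests on NMR precedent without crystallographic confirmation.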